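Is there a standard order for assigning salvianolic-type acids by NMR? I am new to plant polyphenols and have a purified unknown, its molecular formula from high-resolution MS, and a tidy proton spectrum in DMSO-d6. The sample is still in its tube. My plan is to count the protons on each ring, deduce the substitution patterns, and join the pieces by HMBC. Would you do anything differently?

Best answer: I would put a recount between your first two steps. A tidy spectrum can omit C–H protons, particularly when an aryl ether lies beside a carboxyl group. An aromatic or oxymethine resonance flattens into the baseline while its neighbours look normal, and you end up drawing too many substituents. The corresponding carbon may be invisible at room temperature as well.

Subtract the observed C–H protons and the exchangeable protons you can justify from the hydrogens in the formula. If your assignments already account for everything, carry on with your plan.

Otherwise, put a few microlitres of D2O into that tube and run it again. Search for signals that were absent before, however broad, and add them to your tally. Should carbons or correlations still be lacking, acquire HSQC and HMBC at about 328 K and take the shifts from the cross-peaks. Methanol-d4 or acetone-d6 is the fallback. These conditions rest on limited experience, so judge them by whether your formula balances and every coupling finds a partner. Decide the substitution patterns after that.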